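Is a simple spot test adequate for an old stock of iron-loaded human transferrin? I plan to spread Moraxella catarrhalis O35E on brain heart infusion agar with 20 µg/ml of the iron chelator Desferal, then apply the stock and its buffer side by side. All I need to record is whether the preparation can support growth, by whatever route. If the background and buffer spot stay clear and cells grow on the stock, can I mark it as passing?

Best answer: Yes, you can. These plates cause trouble when growth is credited to the transferrin receptor TbpA, since O35E lacking that receptor grows like wild type on transferrin at 20 µg/ml Desferal. Receptor questions need a higher concentration, at which that mutant fails.

You are asking only whether the preparation supports growth, so any uptake route counts. The clear background shows that the agar is insufficient, and the clear buffer spot rules out the buffer. Run the test as described and pass the stock if growth is confined to its spot.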